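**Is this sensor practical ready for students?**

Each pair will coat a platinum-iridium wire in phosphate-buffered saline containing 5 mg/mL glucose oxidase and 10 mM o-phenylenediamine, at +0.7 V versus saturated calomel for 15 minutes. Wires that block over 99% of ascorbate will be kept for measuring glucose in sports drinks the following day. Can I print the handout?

**Best answer**

Not yet. Your pass mark tests what the coating keeps out, while the experiment relies on what it holds in. When a single step provides both, the seal can be excellent with almost no working catalyst inside.

Your students could therefore all pass the ascorbate test, get feeble glucose currents, and blame overnight storage.

Active enzyme loading can depend steeply on monomer concentration. At 10 mM, sensitivity can be around a fiftieth of that at 300 mM, with much the same blocking, and having more enzyme per monomer doesn't ensure better loading. The reason isn't established and not every lab sees this, so rehearse with several wires at each concentration. Make 300 mM the default, and try 1 mg/mL enzyme with it, which should cost no sensitivity. Then have students accept wires on the ratio of ascorbate current to glucose current, at 1 mM each.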